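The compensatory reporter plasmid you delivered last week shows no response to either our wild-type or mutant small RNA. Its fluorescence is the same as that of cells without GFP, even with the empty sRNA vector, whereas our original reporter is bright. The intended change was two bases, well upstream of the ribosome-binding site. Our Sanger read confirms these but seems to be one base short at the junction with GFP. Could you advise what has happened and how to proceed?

The most likely explanation is that the plasmid we supplied has a one-base deletion at the junction, putting GFP out of frame. I am sorry, as this should have been caught before delivery. With no GFP to repress, the result says nothing about your proposed pairing.

I would proceed as follows.

1. Compare the chromatogram with that of the original reporter. Clean, evenly spaced peaks with one base missing between the start codon and GFP confirm a frameshift. If the gap lies near either end of the read or within a run of identical bases, sequence back from about 100 to 150 bases inside GFP. Please send us the trace as well.

2. If the deletion is real, the plasmid needs replacing. Such errors often come from a faulty primer or ligation junction and may affect only one clone, so a sister colony, if available, is the quickest remedy. Otherwise, we should introduce the two changes afresh into your bright original reporter. If you prefer to do this yourselves, allow about a week and sequence three or four clones.

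3. If the junction proves intact, sequence the whole plasmid, since a damaged promoter or a mutation within GFP would look the same.

4. If everything is correct, the two substitutions may themselves be folding the leader over the ribosome-binding site or destabilising the mRNA, although complete loss of signal would be unusual. In that case, compare predicted folds and choose different positions in the duplex, with a matching sRNA mutant.

Before repeating the experiment, verify the replacement by whole-plasmid sequencing and check that it is well above background with the empty sRNA vector. Streaking it beside the original and viewing under blue light gives a quick first indication. Then test both reporters with empty vector, wild-type sRNA and mutant sRNA, normalising each to its own empty-vector control. Your existing sRNA plasmids can be used unchanged.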